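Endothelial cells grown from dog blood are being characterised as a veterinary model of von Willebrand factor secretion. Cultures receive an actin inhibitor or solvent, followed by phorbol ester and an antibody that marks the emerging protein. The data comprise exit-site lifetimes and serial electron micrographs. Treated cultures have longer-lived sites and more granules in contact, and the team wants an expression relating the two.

Suppose a fused granule receives partners at rate k while it remains receptive, for time t. With random arrivals, its chance of gaining one is P = 1 − exp(−kt).

The tempting step is to substitute exit-site lifetime for t. That predicts more cumulative fusion whenever sites persist, yet actin disruption alone can leave them open for minutes with no increase. Receptiveness probably ends instead when clathrin retrieves the fusion machinery. Antibody combined with poor expulsion traps cargo and may stall this retrieval, lengthening t sharply.

Since t can depend jointly on drug and antibody, subtracting an antibody-containing control cannot isolate the drug. Four conditions are needed: solvent (S), inhibitor (D), solvent with antibody (SA) and inhibitor with antibody (DA). In each, label external VWF after fixation without permeabilising, and score the fraction of fused granules touching another. The inhibitor's effect is D − S, and the interaction is (DA − SA) − (D − S).

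The retrieval model is provisional, and dog cells may differ. Check whether blocking dynamin raises the fraction without antibody.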